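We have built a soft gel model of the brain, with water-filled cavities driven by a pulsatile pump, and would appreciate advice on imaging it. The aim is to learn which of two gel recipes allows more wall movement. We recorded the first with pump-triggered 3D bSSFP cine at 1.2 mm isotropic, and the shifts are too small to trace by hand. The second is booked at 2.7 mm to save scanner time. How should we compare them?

These movies record brightness, which can change at a gel-water boundary through either wall movement or fluctuating water signal. Phase-based optical flow can recover tiny shifts but may confuse the two. In brains, voxels exceeding roughly 1.8 mm can yield exaggerated displacement even after matrix and physical smoothing are equalised.

Rebook the second gel at 1.2 mm and process both identically, or it could falsely seem more mobile. Whether the bias extends to gel is unknown. To find out, image one model twice at each resolution with the pump unchanged, and compare differences between resolutions with those within them.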